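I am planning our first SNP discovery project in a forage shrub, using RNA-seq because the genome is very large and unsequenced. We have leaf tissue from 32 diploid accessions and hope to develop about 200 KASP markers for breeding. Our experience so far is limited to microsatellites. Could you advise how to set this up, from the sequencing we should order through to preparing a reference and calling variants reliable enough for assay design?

I would sequence each accession separately, map everything to one de novo transcriptome, and filter hard, since you should have far more SNPs than you need.

- Extract DNase-treated RNA from young leaves at a similar stage, aiming for RIN 7 or above. CTAB helps with tannin-rich tissue. Keep DNA from the same plants.

- Order stranded, poly(A)-selected libraries with 150-base paired reads, at 25 to 30 million pairs each. Take one accession, preferably the least heterozygous, to 80 to 100 million.

- Trim with fastp and assemble that accession in Trinity, since pooling genotypes fragments contigs. Keep one well-supported isoform per gene, collapse redundancy with CD-HIT-EST at about 98%, remove non-plant contigs, and check BUSCO completeness and duplication.

- Map with BWA-MEM, mark duplicates, and call all accessions jointly with bcftools or FreeBayes.

- Keep biallelic SNPs with depth of at least 10 and genotype quality of at least 20 in 80% of accessions, and minor allele frequency above 0.1. Discard contigs with sites heterozygous in nearly everyone, which suggest collapsed paralogs.

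- Require 50 bases on each side, with no other variants under the primers, checking against the unfiltered calls.

- Avoid exon junctions, because KASP runs on genomic DNA and hidden introns are a major cause of failure. Intron positions are well conserved, so locate them by aligning to the closest sequenced relative.

Choose about 300 candidates, one per gene, to allow for failures. Trial 24 first on your accessions' DNA, checking for clean clusters and agreement with the RNA calls. Unequal allele expression can make heterozygotes look homozygous, so trust the DNA. If the markers are for particular crosses, prioritize SNPs informative in those parents.

If no reasonably close genome exists, shallow genomic sequencing of your reference plant can help confirm the flanks. DArTseq or GBS is a cheaper alternative if markers need not be genic, though short tags limit assay design.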